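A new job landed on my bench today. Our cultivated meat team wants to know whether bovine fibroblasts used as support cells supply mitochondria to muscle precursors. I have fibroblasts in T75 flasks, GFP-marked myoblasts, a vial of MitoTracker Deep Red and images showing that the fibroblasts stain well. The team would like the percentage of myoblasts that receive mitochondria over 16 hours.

What I will actually detect is dye, so I have to ask how else it could reach a myoblast. If I stain, rinse and mix in one session, the fibroblasts will still be giving off dye into the shared medium. Every myoblast could light up its own mitochondria and bury a few real events. Quick rinses mostly clear what is already outside. Above all, I need to give the donors a day by themselves.

I will stain the attached fibroblasts the day before mixing, using 100 nM in 10 mL complete medium at 37°C for 20 minutes. Next come a good PBS rinse and five changes of 10 mL growth medium. Then they sit in 12 mL dye-free medium for 24 hours, timed identically for each batch.

That medium will hold the escaped dye, so I will pour it off, rinse with PBS, trypsinize, neutralize and centrifuge. After two 10 mL washes of the pellet, I can count and plate them 1:1 with myoblasts.

Is a day right for cattle cells? The evidence covers only a few human cell types under the microscope, and fast-growing fibroblasts may dim as they divide. I will try waits of 1, 6, 16 and 24 hours, suspending each preparation over myoblasts in a 0.4 µm insert for the full assay. My background is the percentage of positive myoblasts minus that obtained with unstained fibroblasts. I need it near zero on our own instrument, with median fluorescence unchanged and donor mitochondria still easy to see. That control stays in all later runs.

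This leaves dye slipping across direct contacts. I will inspect confocal stacks and movies for individual labeled organelles moving inside myoblasts, and distrust any uniformly glowing network. Before the team acts on the number, I will confirm it with fibroblasts expressing a red mitochondrial protein.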